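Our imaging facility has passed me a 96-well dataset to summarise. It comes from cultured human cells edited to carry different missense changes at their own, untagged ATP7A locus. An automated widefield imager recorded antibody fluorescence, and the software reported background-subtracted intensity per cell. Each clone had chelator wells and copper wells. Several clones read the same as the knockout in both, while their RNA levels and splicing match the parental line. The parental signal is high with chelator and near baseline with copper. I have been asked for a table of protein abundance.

The parental wells drop almost to baseline in copper, which tells me that this instrument loses sight of ATP7A once it leaves the Golgi. Automation has not turned that signal into a measure of total protein. With their RNA intact, the dark clones may well hold normal amounts in dispersed form, so I will suspect that before degradation. I will mark them unresolved and run their lysates on a Western blot with parental and knockout controls. Normal bands will mean failed Golgi concentration, and weak ones will suggest instability. My abundance column will come from the blot.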